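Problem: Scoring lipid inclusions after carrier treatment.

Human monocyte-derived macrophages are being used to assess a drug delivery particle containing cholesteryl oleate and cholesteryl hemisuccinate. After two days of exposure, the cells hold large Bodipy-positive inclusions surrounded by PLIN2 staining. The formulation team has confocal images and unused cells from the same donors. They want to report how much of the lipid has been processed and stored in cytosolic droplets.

Likely complication: PLIN2 rings may not establish that the cargo has left the lysosomal system. In mouse macrophages loaded with hemisuccinate-enriched LDL, such rings can enclose apparently endolysosomal deposits. Scoring them as droplets could make a poorly digested carrier look well processed. Findings vary among labs, and extension to human cells and synthetic particles is uncertain, so test your own material.

Action: Repeat the exposure, monitor viability, and include acetylated LDL to produce reference droplets. Add LAMP-2 to the Bodipy and PLIN2 stain. Trace intensity across individual inclusions in single optical sections, using a ring cutoff that scores the reference droplets negative. Assign any core flanked by LAMP-2 peaks to endolysosomes, even when PLIN2 surrounds it.

Calculate each cell's droplet share as PLIN2-positive volume lacking a LAMP-2 ring divided by all Bodipy volume. Tabulate double-positive and unresolved inclusions separately.

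Confirmation: Use electron microscopy to distinguish an enclosing bilayer from a droplet monolayer. If further staining is impossible, describe the inclusions as PLIN2-decorated neutral lipid structures and leave their compartment open.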